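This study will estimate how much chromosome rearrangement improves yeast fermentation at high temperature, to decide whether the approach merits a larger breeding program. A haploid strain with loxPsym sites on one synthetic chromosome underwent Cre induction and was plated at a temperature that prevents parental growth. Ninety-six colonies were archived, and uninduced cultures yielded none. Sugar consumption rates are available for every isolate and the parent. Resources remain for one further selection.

Rearrangement status will be established before fermentation rates are compared. Treating the whole archive as rearranged would attribute to rearrangement the performance of a group in which most isolates may have none. The empty control does not exclude this, because it cannot reveal background within an induced culture, where cells escaping recombination have a survival advantage. Evidence on the size of this background is limited, so it will be measured here.

1. Archived isolates will be sampled at random, regardless of fermentation rate, and tested with primers flanking loxPsym sites so that inversions are detectable. A random subset of PCR negatives will be sequenced and examined for split reads and coverage changes.

2. The rearranged fraction will be calculated as p + (1 − p)q, with p denoting the PCR-positive proportion and q the proportion of sequenced negatives found to be rearranged. Both sets of counts will be reported, with an interval reflecting both sampling stages.

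3. Rates will be summarized separately for confirmed rearranged isolates, isolates unrearranged by sequencing, and the parent. All others will remain candidates.

4. The further selection will require a heritable record of Cre activity. Convergent URA3 and LEU2 genes without start codons will be placed between oppositely oriented wild-type loxP sites, following one promoter and start codon. Inversion converts Ura+ cells to Leu+, and the cassette does not recombine with loxPsym.

5. Induction length will be chosen from a time course of switching and viability that includes uninduced cells. Cultures will be plated without leucine at a temperature that just prevents parental colonies. Few survivors are expected. Steps 1 to 3 will be repeated for this group, since the reporter enriches for rearrangement without guaranteeing it.

6. Promising isolates will be backcrossed to wild type, and PCR tags will identify synthetic regions segregating with performance. Junctions shared by independent isolates will receive priority for reconstruction in the parent and measurement of adjacent gene expression.

The decision to expand will rest on gains reproduced by reconstructed changes.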